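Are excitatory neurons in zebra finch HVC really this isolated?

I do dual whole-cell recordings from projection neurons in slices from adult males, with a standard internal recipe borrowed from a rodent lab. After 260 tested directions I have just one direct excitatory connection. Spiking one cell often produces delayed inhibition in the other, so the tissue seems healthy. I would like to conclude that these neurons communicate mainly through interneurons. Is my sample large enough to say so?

More pairs with the same recipe would not settle it. Your internal presumably contains ATP and GTP, and their release from advancing pipettes may suppress excitation. In rat CA3, masking can leave apparent connectivity several times too low while disynaptic inhibition persists, so your health check does not exclude it. That evidence is narrow, the mechanism is unconfirmed, and I cannot tell you whether finches behave likewise.

To find out, assign alternate slices to your recipe or to a version with both nucleotides left out. Match bird age, bath temperature, location and distance between cells. Go in once with light pressure, and watch for responses fading over time. Separating 1% from 4% needs around 500 directions per recipe. Compare connections per tested direction as a ratio, with an interval that accounts for clustering by bird.

Trace dye-filled pairs as well, because plentiful contacts would argue against cut axons. Voltage imaging, if available, gives a pipette-free check. Without such controls, report only what you detected and with which solution.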